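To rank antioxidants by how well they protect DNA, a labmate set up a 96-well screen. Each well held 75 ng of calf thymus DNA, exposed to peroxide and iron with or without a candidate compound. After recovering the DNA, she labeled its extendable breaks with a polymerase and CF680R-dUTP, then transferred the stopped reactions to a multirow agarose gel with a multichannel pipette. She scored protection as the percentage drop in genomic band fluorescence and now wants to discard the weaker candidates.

She should keep all the candidates until the plate has been repeated. Her scoring assumes that everything fluorescent in the band was put there by polymerase. Yet CF680R-dUTP can bring along impurities that end up at the same position, even though the nucleotide itself runs well ahead.

Giving every well the same master mix does not cancel this error. With background B, apparent protection is (unprotected signal − protected signal) / (true unprotected signal + B). If B equaled the true unprotected signal, perfect protection would score only 50%.

The remedy is to run each stopped labeling reaction through a P30 gel-filtration spin column before it reaches the gel. Recovering the DNA earlier did not help, because the dye had not yet been added.

She should reserve wells without DNA and wells without polymerase, keeping the dye unchanged, and compare them before and after filtration to learn her own background. Once the filtered controls are practically blank, she can subtract the no-polymerase reading, normalize to DNA measured after filtration, and rank the compounds again.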